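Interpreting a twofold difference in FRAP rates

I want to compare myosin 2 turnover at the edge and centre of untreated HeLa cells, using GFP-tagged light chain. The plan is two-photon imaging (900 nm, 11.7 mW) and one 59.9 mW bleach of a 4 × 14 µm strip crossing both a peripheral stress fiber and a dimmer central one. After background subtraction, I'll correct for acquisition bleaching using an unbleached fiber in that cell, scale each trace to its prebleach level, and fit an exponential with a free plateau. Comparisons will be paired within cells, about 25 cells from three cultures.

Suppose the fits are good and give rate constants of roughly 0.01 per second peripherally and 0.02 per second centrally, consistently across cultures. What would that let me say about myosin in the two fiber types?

The signal begins with GFP on a light chain, which binds a myosin heavy chain and enters a fiber as part of a filament. After bleaching, fluorescence returns as dark molecules leave and bright ones replace them. Light chains could swap independently, but they bind tightly, and such exchange is generally slow beside your half-times of about 69 and 35 seconds. The tag is therefore a reasonable reporter of myosin.

Some label remains in the cytoplasm, and it makes up more of the signal over a dim fiber. Could its return make the centre look faster? With a rough diffusion coefficient of one to a few square micrometres per second, a 4 µm strip refills within seconds. A contribution large enough to double the fitted rate should leave an obvious early jump and a poor single-exponential fit. Your good fits argue against that, and the same separation of timescales means that delivery is unlikely to limit either recovery.

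The photons then become a normalised trace, where the difference in starting brightness might seem to matter. Multiplying an exponential by a constant changes its amplitude but leaves its rate alone, and a constant background error is absorbed by the fitted offset and plateau. The dimmer fiber will be noisier, but that should not produce a consistent twofold shift. Acquisition bleaching could distort rates, but you correct for it, and both fibers share the same cell, exposure and soluble pool.

You could say that the exchanging myosin 2 population turns over about twice as fast in central fibers as in peripheral ones, with apparent residence times of roughly 50 and 100 seconds. Peripheral myosin is thus more stably associated. Report the plateaus separately, since they describe how much exchanges during the recording. The rates alone do not tell you whether tension, phosphorylation or isoform composition causes the difference.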